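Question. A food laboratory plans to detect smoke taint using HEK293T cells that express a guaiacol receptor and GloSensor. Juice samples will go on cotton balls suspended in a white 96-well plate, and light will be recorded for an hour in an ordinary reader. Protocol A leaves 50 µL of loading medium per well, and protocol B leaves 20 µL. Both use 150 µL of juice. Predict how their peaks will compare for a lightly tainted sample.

Model answer. The protocols differ in a layer that has two jobs: it separates the stimulus from the detector, and it keeps the detector working. A transport calculation covers only the first. Whenever a change also affects the detector's condition, such a calculation can get even the direction of the result wrong.

Here the layer is the medium, and the detector is the cells with their reporter. Protocol B offers a shorter diffusion path and less dilution, but it also leaves less substrate and may expose the cells to drying and osmotic stress. Which influence wins cannot be deduced. It is an empirical fact about this assay that the thinner layer responds less, although the reason is unsettled. Protocol B could therefore pass a lightly tainted juice as clean.

I expect B to give roughly a third of A's peak, treating that size as provisional for this receptor. The laboratory should start at 50 µL and keep that volume in every sample, standard and blank. If it needs more sensitivity, it should try 10 µL steps upward while the cotton stays clear of the medium, since the optimum may be higher.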